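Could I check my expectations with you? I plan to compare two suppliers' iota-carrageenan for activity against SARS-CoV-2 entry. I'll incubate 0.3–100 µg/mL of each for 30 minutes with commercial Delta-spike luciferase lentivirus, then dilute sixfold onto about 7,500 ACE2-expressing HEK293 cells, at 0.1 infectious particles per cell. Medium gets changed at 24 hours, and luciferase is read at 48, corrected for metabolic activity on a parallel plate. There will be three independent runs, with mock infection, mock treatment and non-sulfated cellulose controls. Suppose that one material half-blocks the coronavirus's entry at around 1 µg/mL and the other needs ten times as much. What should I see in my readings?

My first thought is whether a lentivirus is a fair stand-in for the coronavirus. It would mislead if the materials acted on later replication steps, but you're asking about entry, and your particles enter through spike and ACE2. Carrageenan acts outside the cell by hindering attachment and entry, which is the stage this assay captures. Spike density and cell type could shift the absolute potency somewhat, but both suppliers' materials are the same kind of polymer facing the same particles, so I see no reason for a tenfold gap to vanish or reverse.

At 0.1 infectious particles per cell, you have roughly 750 entry events per well, so light should track entry almost proportionally. The sixfold dilution affects how you label the axis. I'm taking your 1 and 10 µg/mL as preincubation concentrations. If they refer to the final wells, the midpoints would fall near 6 and 60 on your preincubation scale, with the same ratio.

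Mock infection should give background, and cellulose should stay near the mock-treated 100%. Assuming ordinary slopes, the stronger material should leave roughly 75% of the signal at 0.3 µg/mL, 50% at 1, 10% at 10 and almost none at 100. The weaker should leave roughly 90% at 1, 50% at 10 and 10% at 100. You should see two falling luciferase curves, with midpoints about tenfold apart.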